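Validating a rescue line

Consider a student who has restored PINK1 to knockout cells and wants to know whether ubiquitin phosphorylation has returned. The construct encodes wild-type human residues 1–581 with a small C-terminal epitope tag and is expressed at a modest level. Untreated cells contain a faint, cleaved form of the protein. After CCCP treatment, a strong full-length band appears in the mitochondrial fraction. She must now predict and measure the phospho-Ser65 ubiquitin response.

Most people would begin by predicting that phospho-ubiquitin will rise as PINK1 accumulates, and then blot treated and untreated cells. Here that is the right approach.

Accumulation misleads when PINK1 is held on the outer membrane by a direct anchor. Such a fusion can be plentiful without detectable phosphorylation, probably because it bypasses the TOM import complex. Activation also fails when a construct damages the predicted helix at residues 111–135, which packs against the C-terminal extension. This student's protein contains all 581 wild-type residues and no anchor. It takes the native route with its helix intact, so she can proceed normally.

She first grows the rescue line beside knockout cells expressing comparable levels of untagged wild type and kinase-inactive D384A. These define the full response and the background. She treats each with vehicle or 10 µM CCCP, beginning with a three-hour exposure. OPA1 cleavage confirms depolarization, and the cleaved PINK1 in resting cells provides evidence of import.

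She next prepares mitochondrial fractions and probes separately for total PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin. Each band intensity is divided by that of a mitochondrial loading control. That ratio is then divided by the corresponding ratio for depolarized wild type, so that a value near one represents a normal response.

Both phosphorylation signals should be low with vehicle and rise after CCCP, while D384A should remain at background. If the controls behave and the tagged line follows wild type, she can conclude that activity has been restored. No targeting controls or redesign are needed.

Findings on how targeting affects PINK1 differ among laboratories and may not carry over to every cell background. She should therefore let her own phosphorylation blot confirm the prediction before putting the line into routine use.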